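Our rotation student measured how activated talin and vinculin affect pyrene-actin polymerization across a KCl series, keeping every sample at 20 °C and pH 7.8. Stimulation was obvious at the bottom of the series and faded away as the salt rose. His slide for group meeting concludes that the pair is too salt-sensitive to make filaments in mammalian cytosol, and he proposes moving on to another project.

The series locates a salt limit for cool, alkaline buffer, but that limit shifts with the other conditions. Salt weakens charge-based binding, whereas body temperature and neutral pH help actin assemble, possibly providing more nuclei for the pair to stabilize. Expect activity to be possible at 100 mM KCl once those are matched.

Before dropping the project, he should start a new series at 100 mM KCl, 37 °C and pH 7.0, using prewarmed MOPS buffer titrated at that temperature. Actin will polymerize faster unaided, so he should pilot 1.5–2.5 µM and reduce it if the lag disappears. Every condition needs actin alone, each single protein and the pair, with maximum slopes divided by the matching actin-only slope. A 25 mM KCl sample under his original conditions should accompany them as proof that the proteins remain active.

If he sees stimulation, he can extend the series toward 150 mM, where the outcome is unknown. He should not credit any recovery to heat or pH individually unless he varies them separately.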